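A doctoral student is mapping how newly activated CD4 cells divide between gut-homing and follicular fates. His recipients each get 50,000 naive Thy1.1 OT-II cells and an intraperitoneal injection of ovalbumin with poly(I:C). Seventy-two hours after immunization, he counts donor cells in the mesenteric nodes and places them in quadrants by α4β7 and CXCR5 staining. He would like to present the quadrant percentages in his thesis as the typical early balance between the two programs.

Each quadrant count arises from precursors that entered a node, met antigen, divided, acquired markers and had neither left nor died by harvest. Dividing by total donor cells cancels the starting number only if that number scales every subset equally.

For α4β7, it does not. An input of 50,000 or 200,000 gives a larger positive share on day 3 than an input of 5,000, the reverse of what rivalry for dendritic cells would imply. Two days later the shares are alike. CXCR5+ and double-positive frequencies are not detectably altered, so his snapshot overstates the gut-homing side of the balance.

Because the input does not cancel, he must vary it. He should prepare identically immunized groups at all three doses. Because the distortion is temporary, each dose needs a day 3 and a day 5 harvest. And because the smallest input leaves only around a hundred donor cells per gram of early blood, the comparison belongs in the nodes.

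For each mouse and marker, he computes f = 100 × positive donor cells / all donor cells. Groups harvested together differ only in input, so its effect is

D = mean f at the larger dose − mean f at 5,000.

For α4β7, D should start above zero and shrink toward it. Confidence intervals will distinguish real convergence from noisy data.

A subset could also build up by leaving more slowly. Departing cells reach the circulation, which suggests a check using weighed terminal blood:

Relative egress = subset donor cells per gram of blood / subset donor cells in the nodes.

He should expect no detectable dose dependence. That weighs against retention, though the ratio also reflects death and entry into tissues.

He should then use the least input that fills his quadrants adequately, pairing any larger transfer with a 5,000-cell node group and declaring the early dose dependence. The cause remains unresolved, and the evidence is limited to this receptor and regimen, so other conditions need their own titration. Stable CXCR5 percentages also cannot guarantee unchanged germinal centers later.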